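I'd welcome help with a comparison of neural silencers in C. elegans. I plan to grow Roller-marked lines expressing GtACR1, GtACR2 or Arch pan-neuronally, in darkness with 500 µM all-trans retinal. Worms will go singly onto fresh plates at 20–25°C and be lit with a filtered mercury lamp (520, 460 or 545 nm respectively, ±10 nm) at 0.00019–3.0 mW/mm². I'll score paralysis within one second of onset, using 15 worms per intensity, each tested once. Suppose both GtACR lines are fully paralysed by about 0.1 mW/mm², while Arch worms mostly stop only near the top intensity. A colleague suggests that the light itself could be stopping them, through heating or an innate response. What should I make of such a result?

I'll start with how much heat the lamp could deliver within the scoring window. At 3 mW/mm², one second supplies 3 mJ per square millimetre. Even if the top millimetre of agar absorbed all of it, the rise would be roughly 0.7°C. Worms and agar absorb little green light, so I'd expect a small fraction of that, whereas heat paralysis from 20–25°C would need something like ten degrees or more. At 0.1 mW/mm² there is thirty times less energy, and fresh plates prevent heat accumulating between trials.

The innate response deserves a thought, because worms do sense light through LITE-1. However, it makes them reverse or accelerate, and it is strongest in ultraviolet to blue light. To explain the Arch result, it would have to stop most worms within a second at 545 nm, where it is very weak. GtACR2 gets the more provocative wavelength, but at a low intensity, and escape would tend to obscure paralysis. Phototoxic immobility needs far longer or harsher exposure.

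I also wonder whether the lines express different amounts of protein. They could easily differ severalfold, which would affect the exact ratio. Still, a large gap makes mechanistic sense, since Arch pumps at most one proton per photon, while an open GtACR channel passes many anions.

I would therefore read this as rhodopsin-mediated silencing, with both GtACR lines needing roughly thirtyfold less light than the Arch line, bearing in mind that full and majority paralysis are slightly different endpoints. Half-maximal intensities from your curves would give the cleaner figure, stated for these lines and wavelengths. Siblings raised without retinal and lit at the top intensity would answer your colleague directly, and I expect they would keep moving.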